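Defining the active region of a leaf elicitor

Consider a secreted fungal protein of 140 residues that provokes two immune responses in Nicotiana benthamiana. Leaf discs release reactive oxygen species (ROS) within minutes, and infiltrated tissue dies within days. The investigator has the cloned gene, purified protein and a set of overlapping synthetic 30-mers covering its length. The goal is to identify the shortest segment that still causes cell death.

Simply infiltrating the peptides can mislead. A free peptide may trigger ROS without visible death, although the same segment kills when fused to a carrier. Trusting that negative can exaggerate the minimal length or suggest two epitopes where one exists. Use peptides for ROS and fusions for death.

First, screen the 30-mers on leaf discs with luminol at 1 µM, repeating negatives at 10 µM. Trim the region shared by active peptides, comparing half-maximal concentrations (EC50) to define a core.

Second, express the core, the core with four native residues on each side, and stepwise truncations in E. coli, each behind an N-terminal His tag and maltose-binding protein (MBP). Purify on nickel resin and retain the carrier.

Third, titrate the full-length protein from about 1 nM to 1.5 µM. Choose one molar dose well above its EC50, such as 1 µM for an EC50 in the tens of nanomolar.

Fourth, infiltrate the fusions, placing identically purified MBP and the full-length fusion on every leaf. Put the free core beside its exactly matching fusion. Score on days two to five in three independent experiments.

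Fifth, judge a segment inactive at that dose only if its fusion repeatedly resembles MBP while a longer fusion kills. Verify the insert by mass, since losing it barely shifts a gel band.

Sixth, substitute each residue with alanine, testing death with fusions and ROS with peptides. Shared essential residues support one epitope. Confirm that inactivating substitutions abolish both responses in the complete protein.

Report each minimum with its readout, format and dose, remembering that an active fusion does not establish activity without the carrier. The evidence is limited to one family and few exactly matched segments. Stability and conformation are untested explanations, and rescue by higher doses or capped termini is uncertain. If the free core kills reliably, mapping can continue with peptides.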